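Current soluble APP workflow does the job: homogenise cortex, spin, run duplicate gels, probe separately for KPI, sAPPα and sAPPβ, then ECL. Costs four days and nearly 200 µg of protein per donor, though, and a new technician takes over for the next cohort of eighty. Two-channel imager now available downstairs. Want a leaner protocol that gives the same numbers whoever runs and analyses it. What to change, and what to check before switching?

I'd move to two-colour fluorescent blots, keeping your extraction unchanged. Probe one membrane for KPI and sAPPα, and a second for sAPPβ, with pan-APP in the spare channel if useful. At 15 to 20 µg per lane, that takes two days and 60 to 80 µg per donor, even in duplicate. Each antibody pair needs different host species.

Use precast 7.5% gels, low-fluorescence PVDF and cross-adsorbed 680 and 800 nm secondaries at about 1:15,000, with the weaker target at 800. Image a reversible total protein stain before blocking. Put a pooled reference on every gel, freezing enough single-use aliquots for the whole cohort. Randomise donors across gels, and fix scan settings, band boxes and background subtraction in a written protocol.

Box only the KPI band overlapping the upper sAPPα band. Some KPI antisera also detect a band near 100 kDa that the sAPP antibodies miss (possibly immature APP or APLP2). Including it inflates the value, so record it separately. Call the upper band secreted only if a C-terminal antibody excludes full-length APP, which survives the spin in detergent extracts.

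Before switching, run 5 to 40 µg of the pool to find the linear range. Compare single and combined antibodies for bleed-through or interference, and confirm specificity with recombinant sAPPα and sAPPβ, since they nearly comigrate.

Then have both you and the technician independently run and analyse about ten previous donors spanning your range. Look for bias against the ECL values (boxed the same way) relative to the pool, and aim for a between-operator CV below 15%. If repeats agree closely, drop the duplicates.

If sAPPβ is too faint, or operators still disagree, use ELISA or MSD for both soluble forms and blot only for KPI.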